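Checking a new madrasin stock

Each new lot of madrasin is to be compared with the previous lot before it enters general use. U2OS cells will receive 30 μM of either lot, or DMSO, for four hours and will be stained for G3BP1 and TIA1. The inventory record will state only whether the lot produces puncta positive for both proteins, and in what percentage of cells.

Claims about stress granule assembly require an arsenite challenge and further identification, because splicing inhibitors can block granules and madrasin's puncta are not canonical ones. This record claims only marker-positive puncta, so drug versus vehicle is enough.

1. Treat all three groups together with matched DMSO, so that solvent and timing cannot explain a difference.
2. Image with identical settings, so that counts are comparable.
3. Score double-positive puncta on coded slides to limit bias.
4. Enter the result as "G3BP1/TIA1-positive puncta", and release the lot if it matches the previous one.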